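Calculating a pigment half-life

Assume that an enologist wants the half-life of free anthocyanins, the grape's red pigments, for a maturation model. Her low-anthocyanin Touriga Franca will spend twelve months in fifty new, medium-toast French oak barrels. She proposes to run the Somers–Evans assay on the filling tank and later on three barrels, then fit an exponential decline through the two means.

The half-life inherits the final mean's uncertainty. In this wine, Somers–Evans anthocyanins scatter between barrels with a coefficient of variation (CV) of 30–50%, about ten times that of color intensity. Three barrels leave that mean uncertain by roughly ±100%.

The barrels needed for ±d percent are n = (t × CV/d)², with Student's t (95%, n − 1 degrees of freedom). At a 40% CV, ±15% takes about thirty.

First compare Somers–Evans with liquid chromatography on six nearly mature barrels, since chromatography's tighter results in other reds are not assured here. Run both at filling, and fit whichever needs fewer barrels, sampled at its calculated number.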